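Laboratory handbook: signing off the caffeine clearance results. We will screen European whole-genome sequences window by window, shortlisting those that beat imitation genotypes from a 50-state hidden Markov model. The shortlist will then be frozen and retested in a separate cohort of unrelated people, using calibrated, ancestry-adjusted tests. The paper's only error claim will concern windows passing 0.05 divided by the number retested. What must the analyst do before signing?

Follow the ordinary replication procedure. Imitation genotypes, known as knockoffs, become a concern when their nominal false discovery rate is quoted. In simulated European-like sequences with separate window tests, the 50-state kind exceeds that rate for common and rare variants, whereas five sets built by sequential regression respect it. Such a quotation would call for trait simulations on your own genotypes. This paper's claim comes entirely from the second cohort.

1. Fix the windows and tests before opening the replication data, because selection must be independent of the confirming evidence.
2. Count every retested window, including eventual failures, because each is an opportunity for error.
3. Divide 0.05 by that count. For 25 windows, require p ≤ 0.002. This Bonferroni correction limits the chance of any false confirmation to 5%, however many poor candidates the screen supplies.
4. Call the survivors replicated associations, because association is what the second cohort tests.
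5. Sign off with the planned error statement, without adding a simulation or replacing the screen.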